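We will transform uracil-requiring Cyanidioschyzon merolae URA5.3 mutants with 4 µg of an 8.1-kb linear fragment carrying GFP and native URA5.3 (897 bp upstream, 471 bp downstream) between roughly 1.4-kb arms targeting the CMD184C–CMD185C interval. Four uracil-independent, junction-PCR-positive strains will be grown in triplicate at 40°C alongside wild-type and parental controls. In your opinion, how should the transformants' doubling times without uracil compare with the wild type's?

Let's start with what we are restoring: the alga's own enzyme with its own flanking sequences. The haploid wild type manages on one copy, so one should suffice here.

Could the marker also recombine at the native URA5.3 locus? It shares enough sequence, but the fragment's recombinogenic ends match our target, and junction PCR selects strains that integrated there. A second event would be uncommon and would bring no selective advantage. Even then, it would most likely repair an already defective allele, leaving growth unchanged.

Next we check what else our materials do. Transformation reagents such as PEG stress these wall-less cells, and recovery medium supplies uracil, but both are diluted away during colony growth and preculture. Acidic medium, vessels, light and 40°C are shared with the wild type. The insert sits between genes, and GFP would need to consume at least a few percent of protein synthesis to slow growth noticeably, which is unlikely from one copy.

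We should therefore expect all four transformants to double at essentially the wild-type rate without uracil, while the parent stops growing once its reserves run out.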